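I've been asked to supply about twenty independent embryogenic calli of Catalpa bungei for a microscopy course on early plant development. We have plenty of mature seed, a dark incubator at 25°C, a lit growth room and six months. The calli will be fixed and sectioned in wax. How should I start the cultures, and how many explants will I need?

With no method specified, I would naturally borrow both the commonest recipe and its picture of promising tissue. Each is a generalisation from other species. Where they don't carry over, one can lose twice, first by growing something that dies, and then by discarding something useful because it looks wrong.

My defaults would be 2,4-D with little cytokinin, and picking yellow, friable callus. From mature C. bungei embryos that medium gives brown callus that turns necrotic, while the known route runs through green, compact tissue that I'd normally throw out. The reason is unknown, so I couldn't have deduced this. Habit would leave the class with nothing to section.

I'll start in the dark on MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA), expecting green callus on just over half the explants. The compact green pieces move to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. Yellow-green callus then goes to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, where embryogenic tissue should appear. About four explants per hundred get that far, so twenty calli need around 500. As that yield comes from a single genotype, I'll plate 700.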